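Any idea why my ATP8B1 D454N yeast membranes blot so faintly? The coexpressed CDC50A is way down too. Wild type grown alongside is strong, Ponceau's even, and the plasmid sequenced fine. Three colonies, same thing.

Most likely it's D454N itself. Mutating a P4-ATPase's phosphorylation site can sharply lower expression of both subunits in yeast. Weaker association followed by degradation would explain it, but the mechanism is uncertain. With three colonies and those controls, I wouldn't screen more.

Run a 50 mL induction beside wild type, sampling at about 4, 8 and 18 hours, and blot whole-cell lysate, the low-speed pellet and membranes. Warm samples to 37 °C rather than boiling them.

- If the bands appear and then fade, it's degradation, so harvest earlier and induce at 18 to 20 °C, ideally in a protease-deficient strain.
- If the lysate is strong but the signal ends up in the low-speed pellet, you're losing aggregates or ER-retained protein. Cooler induction may help, but check that it solubilises in DDM before scaling up.
- If both are faint throughout, it's poor synthesis, rapid turnover or reduced plasmid retention. Compare colony counts on selective and rich plates, and maintain selection through induction if they differ.

If you just need an inactive control, I'd start making E234Q in the DGET motif now. It blocks dephosphorylation instead and has a better chance of giving intact complex at wild-type yield, though test it at small scale first. Wild type plus beryllium fluoride will serve as an ATPase blank meanwhile.

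If you need D454N specifically, say to prevent phosphorylation, run a pilot purification and divide your usual culture volume by its yield per litre relative to wild type. Match samples by intact complex after size exclusion, and assay with and without activating lipid, since concentrating a scarce mutant can inflate background from contaminating ATPases.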